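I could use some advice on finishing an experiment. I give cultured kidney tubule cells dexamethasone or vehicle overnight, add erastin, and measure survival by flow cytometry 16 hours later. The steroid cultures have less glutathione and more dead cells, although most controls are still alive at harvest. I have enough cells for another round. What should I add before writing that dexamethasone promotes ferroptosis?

Add later harvests, because the effect can reverse. Dexamethasone lowers glutathione but also induces ferritin through its receptor, which may restrict iron enough for controls to overtake the treated cells in death.

Keep pretreatment fixed and sample from first deaths until most controls have died, including 24 hours. At each harvest, divide the steroid group's viable fraction by the vehicle group's. Claim reversal only if this ratio moves from below 1 to above 1, with a treatment-by-time interaction. Measure ferritin and labile iron early and late. Evidence comes from one cell line, so establish the timing in yours.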